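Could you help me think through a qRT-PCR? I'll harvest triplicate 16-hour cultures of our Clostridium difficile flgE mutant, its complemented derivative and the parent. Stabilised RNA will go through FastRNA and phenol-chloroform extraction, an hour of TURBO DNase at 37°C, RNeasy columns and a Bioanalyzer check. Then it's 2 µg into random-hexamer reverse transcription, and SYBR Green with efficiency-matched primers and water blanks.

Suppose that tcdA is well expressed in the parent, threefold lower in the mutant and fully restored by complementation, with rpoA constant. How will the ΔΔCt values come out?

With the parent as calibrator, ΔΔCt should be about +1.6 for the mutant and about 0 for the complemented strain. The parent is 0 by definition, so relative tcdA expression will be 1 in the parent, about 0.33 in the mutant and about 1 after complementation.

At near-perfect efficiency, each cycle doubles the product, so threefold less template delays tcdA by log2(3), or 1.58 cycles. Because rpoA is constant, subtracting its Ct removes differences in input and leaves that shift intact. Triplicate cultures should resolve it against typical scatter of a few tenths of a cycle.

Water blanks would not reveal leftover genomic DNA, which could shrink the difference by adding signal to every sample. To do so appreciably, though, it would have to supply a sizeable share of the mutant's tcdA template. After an hour of TURBO DNase and column cleanup, traces of DNA should be negligible beside a well-expressed transcript, even at a third of its usual level. You should recover the threefold drop and the full rescue.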